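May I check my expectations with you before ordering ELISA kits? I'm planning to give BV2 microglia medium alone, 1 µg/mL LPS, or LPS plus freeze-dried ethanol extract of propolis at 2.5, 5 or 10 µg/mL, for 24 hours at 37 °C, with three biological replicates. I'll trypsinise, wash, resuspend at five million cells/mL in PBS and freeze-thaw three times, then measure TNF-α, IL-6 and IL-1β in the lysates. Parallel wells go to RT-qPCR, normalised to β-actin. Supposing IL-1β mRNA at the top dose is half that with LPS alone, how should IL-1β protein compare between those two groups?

Let me start with where the protein will be. LPS drives production of pro-IL-1β, but efficient cleavage and release need a second inflammasome signal, such as ATP. With LPS alone, most of it stays inside BV2 cells, so a lysate is the right place to look, and the amount there should broadly follow the mRNA. You'll want a mouse kit that recognises the precursor.

Could the extract just be poisoning the cells and making that look anti-inflammatory? It would have to cause substantial damage at 10 µg/mL, which is a low dose for crude propolis extract. Toxicity is generally more of a concern at several tens of µg/mL and above, and 1 µg/mL LPS is a routine stimulus for these cells. You're also washing away dead, floating cells and bringing every sample to the same cell density, while the mRNA is normalised to β-actin. Modest cell loss therefore wouldn't halve either measurement, so toxicity is an unlikely explanation here.

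Both groups go through the same trypsinisation and freeze-thaw cycles, so handling losses should largely cancel in the ratio. The protein reflects synthesis and turnover over the preceding hours, so the match to a single mRNA reading won't be exact.

I'd expect IL-1β protein to be lower at the top dose, at roughly half the level with LPS alone.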